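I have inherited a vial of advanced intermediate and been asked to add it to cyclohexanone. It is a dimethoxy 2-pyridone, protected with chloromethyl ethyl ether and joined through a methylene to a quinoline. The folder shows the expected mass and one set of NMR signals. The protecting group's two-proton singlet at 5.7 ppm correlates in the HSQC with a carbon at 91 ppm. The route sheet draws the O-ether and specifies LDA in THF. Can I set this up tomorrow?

I should run the lithiation as written, using this batch. The time to worry is when chloromethyl ethyl ether has gone onto the pyridone nitrogen, as it can with silver carbonate or a non-polar solvent. That isomer has the same mass and a similar proton singlet, and it can form a coloured anion without adding to a ketone. Its methylene carbon would be expected at 71–78 ppm, however. Mine is at 91 ppm, which fits a carbon between two oxygens. I have the O-ether, so there is no reason to redo the protection.

My order of work will be as follows.

1. I will dry a trial portion under vacuum overnight, oven-dry the glassware, and make sure the THF and cyclohexanone are dry.
2. I will prepare fresh LDA from diisopropylamine and titrated butyllithium.
3. I will dissolve the substrate in THF under argon and cool it to −78 °C.
4. I will add 1.2 equivalents of LDA dropwise and stir for 90 minutes. A wine-purple colour would be normal.
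5. I will add a slight excess of cyclohexanone in THF and keep the mixture cold for 5 hours.
6. I will quench it cold with saturated ammonium chloride, let it warm, and extract with ethyl acetate.
7. After drying and concentrating the extracts, I will take a crude NMR spectrum and purify on silica. I will avoid acid washes, since the protecting group is an acetal.

A moderate yield, somewhere around half or a little more, is a reasonable planning figure, though it will depend on the ketone. If conversion is poor, I will look at the usual suspects, namely moisture, base strength and temperature control. If the trial portion gives the alcohol, I will commit the rest.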